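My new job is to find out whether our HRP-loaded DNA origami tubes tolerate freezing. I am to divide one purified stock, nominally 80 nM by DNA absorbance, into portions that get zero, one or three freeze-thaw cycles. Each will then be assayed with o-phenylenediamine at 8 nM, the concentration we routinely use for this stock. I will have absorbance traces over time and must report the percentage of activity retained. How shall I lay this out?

The question to settle first is whether equal origami concentration is a fair starting point. It wouldn't be if I were trying to reproduce the rate of free HRP-oligonucleotide. Loaded origami can run far behind or far ahead of equimolar free enzyme, and the picture varies among labs. For that job I would measure activity per mole against the conjugate in my own assay before choosing amounts.

Here, though, every portion comes out of the same loaded stock. Each begins with the same share of empty tubes and the same average activity per tube. My answer is treated stock divided by untreated stock, so its activity relative to free enzyme drops out. We already use this stock at 8 nM, which settles the signal level too. Matching by origami concentration is right, and I can go straight to the work.

1. I'll mix the stock gently and dispense nine equal portions into identical low-binding vials, giving three for each treatment.
2. I'll keep three on ice and put the others through one or three cycles, timing them so that their last thaws coincide.
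3. I'll mix each portion and dilute them all identically, for a final 8 nM in the well. I won't adjust any to equalise the colour, since that would erase the effect I am after.
4. I'll place them on one plate with enzyme-free blanks and start the reactions from a single fresh mixture of o-phenylenediamine and peroxide.
5. I'll fit the early straight part of each trace and subtract the blank slope.
6. I'll divide each frozen portion's slope by the mean unfrozen slope and multiply by 100.
7. I'll report the mean and spread for one and three cycles as the activity retained after freezing.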